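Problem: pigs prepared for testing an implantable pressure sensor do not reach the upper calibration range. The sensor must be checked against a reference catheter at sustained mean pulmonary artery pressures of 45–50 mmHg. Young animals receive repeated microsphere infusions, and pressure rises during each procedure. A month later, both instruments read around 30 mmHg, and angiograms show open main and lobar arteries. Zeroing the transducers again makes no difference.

These readings arise because microspheres settle in peripheral vessels and leave the large arteries open. Both instruments are reporting mild disease correctly. Adding short silk pieces is unlikely to close the gap and still risks acute right ventricular failure, while blood clot would dissolve.

To correct this, prepare new 25–30 kg pigs using only 15 cm lengths of sterile size 0 silk, which form persistent proximal plugs. Drive one length at a time through a pulmonary arterial sheath with a 10 mL syringe of saline. A session generally takes 15–30. Embolize the left side in week one, the right beyond its cranial lobe branch in week two, and the left in week three.

Halt when mean pressure rises above 40, 45 and 50 mmHg in those respective weeks. Halt earlier if output declines, systemic mean pressure goes below 60 mmHg or occlusion is complete. Some animals may die regardless.

Expect roughly 50 mmHg after four more weeks. The approach has had little independent testing, so verify pressure and plug location in pilot animals before committing sensors.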